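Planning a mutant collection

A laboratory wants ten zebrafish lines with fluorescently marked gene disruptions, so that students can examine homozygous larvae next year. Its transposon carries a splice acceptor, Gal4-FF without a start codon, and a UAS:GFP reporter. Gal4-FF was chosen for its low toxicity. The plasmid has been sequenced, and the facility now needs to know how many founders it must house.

The housing estimate depends on the activator. Here Gal4 exists only as a fusion made at the trapped gene's level, where attenuated Gal4-FF is probably too weak to detect. A small screen may yield nothing. Switch to Gal4-VP16, whose overexpression toxicity has not been evident in such fusions. Because the evidence covers only one backbone, inject both versions with transposase and compare them at three days under identical imaging settings before raising any Gal4-FF fish. With Gal4-VP16, raise the brightest 20–30% and budget seven screened founders per line, or about seventy.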